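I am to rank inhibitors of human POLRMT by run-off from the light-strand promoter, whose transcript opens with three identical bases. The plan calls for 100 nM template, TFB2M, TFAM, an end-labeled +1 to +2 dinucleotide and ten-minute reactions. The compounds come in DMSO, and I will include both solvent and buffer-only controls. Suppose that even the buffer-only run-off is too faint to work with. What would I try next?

DMSO is the obvious suspect, but it can't weaken a reaction that contains none.

What every lane shares is a tiny primer sitting on a repeat. Such a primer can pair in more than one position, and correct pairing doesn't guarantee that an enzyme will carry it to full length. Any label diverted on the way reads as low activity.

My dinucleotide does slip at this promoter. It can also take the +4 nucleotide too early, probably by misaligning, and become a dead end. I could be blaming sound enzyme for a weak signal.

I would switch to the +1 to +3 RNA trinucleotide, labeled on its 5′ phosphate. Although it is a homopolymer, it extends efficiently, while the seemingly better anchored +2 to +4 trimer primes poorly, for unknown reasons. Before adding compounds, I'll look for no ladder with the repeated nucleotide alone, one added base with the +4 nucleotide alone, and full-length run-off with all four NTPs.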